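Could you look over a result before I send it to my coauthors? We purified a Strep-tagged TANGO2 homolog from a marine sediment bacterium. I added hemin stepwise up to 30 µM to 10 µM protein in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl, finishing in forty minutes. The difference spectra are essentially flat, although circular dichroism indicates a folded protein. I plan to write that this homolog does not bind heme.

Give it one more day before you write that. Every point in your titration involved brief exposure to ferric heme, and a protein like yours can need longer than four hours to show a peak that way. Under reducing conditions, the signal can arrive earlier and climb higher.

Tomorrow morning, mix 10 µM protein with 10 µM fresh hemin in two tubes, one containing 5 mM freshly made DTT. Age protein alone and hemin alone in both buffers too, because DTT itself can change heme's spectrum. Keep the set dark at 20 °C, scanning 300–600 nm right away, at half an hour, and hourly until six hours have passed. Remove both buffer-corrected control spectra from each mixture.

If a peak builds near 412 nm, redo the titration in individual tubes under the better condition, allowing each to reach the plateau. Measure that wait yourself, since the timing is poorly established across homologs. If DTT fails, try dithionite anaerobically.

For now, tell your coauthors that no Soret peak appeared within forty minutes and that slow or reductant-dependent binding is untested.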